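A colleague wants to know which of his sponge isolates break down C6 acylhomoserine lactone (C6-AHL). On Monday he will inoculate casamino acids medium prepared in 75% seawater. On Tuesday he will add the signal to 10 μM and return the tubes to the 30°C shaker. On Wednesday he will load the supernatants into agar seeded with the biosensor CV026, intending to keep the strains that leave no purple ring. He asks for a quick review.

Monday's work is fine, but Tuesday's needs changing. A day in seawater casamino acids medium can eliminate the CV026 response to C6-AHL even in a sterile tube. He could end up keeping the whole collection without owning a single degrader.

Before adding any signal, he should spin down each 24-hour culture and draw off the medium. Each pellet then goes into 0.5 mL of 1× phosphate-buffered saline (PBS) with 10 μM C6-AHL, to be shaken overnight at 30°C. A tube of the same solution without cells should accompany the samples through every step, including Wednesday's plating.

Working in buffer does turn up true degraders, although nobody has set it side by side with the in-medium version. Strains that remove the ring will need confirming, and those that leave it may have secreted an enzyme that was poured away with the medium.

I would approve the plan with that change and one rule: read the cell-free well first. If its ring is strong, score the strains. Otherwise, check the AHL stock, buffer and biosensor, and run it again.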